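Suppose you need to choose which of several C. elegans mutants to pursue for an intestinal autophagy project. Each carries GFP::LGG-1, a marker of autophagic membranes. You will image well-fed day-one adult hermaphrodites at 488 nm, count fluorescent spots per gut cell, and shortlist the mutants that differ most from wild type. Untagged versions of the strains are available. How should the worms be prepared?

Gut granules fluoresce without GFP, so live counts can rank mutants by their granules. In day-one adult C. elegans hermaphrodites, brief 95°C fixation removes most visible gut autofluorescence, while LGG-1 fusions keep their brightness and position.

1. Divide tagged and untagged worms into live and fixed groups of about five, because each fusion needs checking.
2. Fix in 95°C water without levamisole, which can distort nuclei during fixation. Start with about 1 ml, compare times from a few seconds to a minute, and cool promptly.
3. Immobilize live worms in 3 mM levamisole. Image all groups that day with identical acquisition and display settings, so that differences reflect treatment.
4. Judge background in untagged worms and LGG-1 away from granules. Count in fixed worms only if background falls and the spots hold, since fading would lower counts.

A new student asks, "Why does the glow go away, and do we need to know?"

The cause is unknown, and the decision rests on the comparison you can see. If your strains pass it, build the shortlist from fixed worms.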